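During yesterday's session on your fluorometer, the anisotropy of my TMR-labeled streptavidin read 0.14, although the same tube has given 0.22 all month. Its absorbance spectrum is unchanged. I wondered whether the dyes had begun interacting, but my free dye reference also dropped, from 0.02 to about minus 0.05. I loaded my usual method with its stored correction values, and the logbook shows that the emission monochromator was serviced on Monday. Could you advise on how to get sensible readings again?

Your stored G factor is almost certainly out of date, because servicing the emission monochromator can change its polarization bias. Both readings correspond to the same 19% drop in the corrected parallel to perpendicular intensity ratio, so there is no reason to suspect your protein.

1. Load your method and check that the wavelengths, slits and filters are as before, since G depends on them.
2. Using free dye with an absorbance below 0.1, set the excitation polarizer horizontal and record vertical (HV) and horizontal (HH) emission, subtracting buffer blanks from each.
3. Calculate G as HV divided by HH. I would expect about 0.81 times your stored value.
4. Save the new value in your method and reread both tubes. They should return to about 0.02 and 0.22.

If G is unchanged or the readings stay low, check polarizer alignment using very dilute glycogen or colloidal silica, with excitation and emission at the same wavelength and the light attenuated. The anisotropy should be at least 0.97. If it is lower despite further dilution, or your dye's emission peak has shifted, the engineer should recheck the instrument.

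Once the new G is confirmed, you can recover yesterday's data by recalculating from the raw intensities. Measuring G at the start of each session will prevent a repeat.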